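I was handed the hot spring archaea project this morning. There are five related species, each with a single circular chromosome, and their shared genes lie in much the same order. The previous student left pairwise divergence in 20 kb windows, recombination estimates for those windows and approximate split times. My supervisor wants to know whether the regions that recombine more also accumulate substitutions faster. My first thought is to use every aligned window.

Could pooling give me the wrong sign? That happens when rapidly diverging, highly recombining chromosome ends mask a negative relationship in the interior. These chromosomes are circles, so they have no ends, and a middle half would be arbitrary.

I will therefore use all the windows, compute each pair's covariance of divergence with recombination, and plot it against split time. Half the slope estimates how substitution rate covaries with recombination. Other groups report mixed results, so I will check my sign by resampling the same blocks across pairs.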